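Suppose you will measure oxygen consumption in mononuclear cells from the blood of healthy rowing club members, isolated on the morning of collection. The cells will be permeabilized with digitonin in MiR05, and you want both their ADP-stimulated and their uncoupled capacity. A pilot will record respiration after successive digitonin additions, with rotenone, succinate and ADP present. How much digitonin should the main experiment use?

In these cells, too little digitonin leaves ADP-stimulated capacity (P) below uncoupled capacity (E), too much puts E below P, and a large excess lowers both.

**1. Why not take the pilot's best dose?**

Respiration will rise and then fall, and limited evidence indicates that the peak is already an overdose. The pilot never measures E, so use it only to bracket doses.

**2. How do you test a candidate?**

Split one rower's cells between that dose and a lower one, at 5 million/mL. Start within 3–6 µg per million cells. Add digitonin with pyruvate and malate, wait about 15 minutes, and read P after ADP, glutamate and succinate. Add oligomycin and titrate FCCP for E. Flag either rate below 0.8 of the other, taking equality as a working assumption for healthy cells.

**3. What settles the choice?**

Go lower if that restores E or both rates, and try higher if P lags well behind. If E lags badly at every dose, try oligomycin at 50 nM or less and check for FCCP overshoot. Choose the dose where P and E are closest and both stay high.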